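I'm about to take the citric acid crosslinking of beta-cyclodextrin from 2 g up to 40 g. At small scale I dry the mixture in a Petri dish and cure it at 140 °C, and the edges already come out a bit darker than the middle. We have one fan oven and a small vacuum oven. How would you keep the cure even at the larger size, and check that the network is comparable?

I'd use the fan oven, keep the layer as thin as it is now, and dry fully before curing. Your dark edges most likely come from thinner material drying first and curing for longer, with some extra heat from the dish wall.

1. Keep the reagent, catalyst and water ratios unchanged. Twenty times the mass needs twenty times the area, so use several flat glass trays, or cure in successive loads.
2. Check the oven with a thermocouple at several positions, and use the middle shelves with space around each tray.
3. Dry at 80 to 100 °C to near constant weight. The vacuum oven at 60 to 70 °C is useful for finishing, but lower the pressure slowly because the syrup foams.
4. Break up, mix and respread the dried solid, ideally no more than 2 to 3 mm deep. This evens out edge and centre, and is the step most likely to help.
5. Cure at 140 °C in the preheated oven, rotating the trays halfway. Use your usual time, counted from when the material reaches temperature, and measure that warm-up on a small batch too. Leave the vent open, since esterification releases water.
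6. Grind, wash with water until pH and conductivity level off, and dry at 60 °C.

Run one tray of about 10 g first, alongside a 2 g reference, and keep edge and centre samples separate. Compare washed insoluble yield and water swelling, which are the quickest guides to cure. Then compare acid content by titration and uptake of your usual guest, using the same sieve fraction. The FTIR ester band near 1730 cm⁻¹ is only supporting evidence because free acid overlaps it. Agreement within about 10%, or your normal batch spread, is a reasonable target.

Low yield with high swelling means undercure, so extend the time. If browning persists, drop to 130 to 135 °C and cure for longer.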